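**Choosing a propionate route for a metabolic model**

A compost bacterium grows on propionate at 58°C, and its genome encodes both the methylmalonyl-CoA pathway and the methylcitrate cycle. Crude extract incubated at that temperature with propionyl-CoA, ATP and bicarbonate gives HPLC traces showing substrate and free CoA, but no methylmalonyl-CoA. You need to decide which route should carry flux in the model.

Keep carboxylation in the model for now. Hot extract can hydrolyze methylmalonyl-CoA faster than it accumulates, and the released methylmalonate is invisible at 260 nm. Succinate may also be absent, because hydrolysis can precede the mutase step.

**Look for methylmalonate first.**

1. Incubate extract at 58°C in 100 mM Tris, pH 7.8, with 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and 5 mM each of ATP, MgCl₂ and dithioerythritol.
2. Stop samples at 0, 5 and 10 minutes, avoiding hot acid, and dry them under nitrogen.
3. Heat with equal volumes of MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C.
4. Follow m/z 289 and 290 by GC-MS, using standards to distinguish methylmalonate from succinate. Subtract about 24% of the 289 signal from 290 for natural isotopes.

A labeled signal that grows and requires both ATP and propionyl-CoA demonstrates activity, but supplies no flux value.

**Then assign the route.** Grow cells with 10% uniformly ¹³C-labeled propionate. Abundant M+3 in protein-derived alanine favors the methylcitrate cycle, while mostly M+1 and M+2 in alanine and aspartate fits carboxylation with citric acid cycle turnover. Confirm with extract activities and proteomics.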